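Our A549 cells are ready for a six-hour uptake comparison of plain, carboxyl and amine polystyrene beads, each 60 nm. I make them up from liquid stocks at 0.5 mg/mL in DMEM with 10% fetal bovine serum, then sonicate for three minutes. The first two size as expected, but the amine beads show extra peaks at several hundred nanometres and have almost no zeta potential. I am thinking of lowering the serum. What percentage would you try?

Leave the serum alone until you have tried skipping the sonicator. Amine beads can form aggregates during sonication in medium although plain and carboxyl beads tolerate it. Their lost charge does not prove that immediate clumping is inevitable.

Begin by checking the stocks in water, hoping for a polydispersity index (PDI) under about 0.08. Then divide a new DMEM dilution of each between two tubes. Give one your three minutes and the other just a vortex. Size them without delay, and run DMEM with serum as the blank.

If the extra peaks appear only after sonication, switch those beads to vortexing. If they appear either way, explore serum, bead concentration and stock quality. You want every type, with the least forceful handling possible, to give a repeatable main peak near bead size and a PDI of roughly 0.2 or less. Electron microscopy should show mostly singles.

The evidence for this effect is narrow and its mechanism unknown, so repeat the paired tubes on separate days. Prepare amine beads last, and check for drift after six hours at 37°C.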